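Dear colleague,

Staining for the immune receptor CD16a is meant to show whether a drug stops cells from shedding it. In antibody-treated mice with tumours, the drug preserves the receptor on blood natural killer cells, yet cells inside the tumour can carry less. Synthesis and internalisation probably change there too, making a working drug look useless.

Counting macrophages in a mouse's inflamed abdomen is meant to test how well they migrate. Yet poorly moving cells can give a normal count, possibly because they are slow both to arrive and to leave. In each case, a level set by gains and losses together is read as a report on one process. Now to your project.

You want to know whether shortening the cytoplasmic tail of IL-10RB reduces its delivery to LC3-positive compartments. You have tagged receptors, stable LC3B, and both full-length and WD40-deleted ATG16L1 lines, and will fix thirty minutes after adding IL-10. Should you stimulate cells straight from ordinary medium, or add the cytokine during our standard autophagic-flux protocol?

Your images also record a level, and a place that empties quickly looks unvisited. The double-positive vesicles correspond to the macrophage count, and onward trafficking to the cells' departure. Even intact IL-10RB barely overlaps with LC3 after IL-10 alone, probably because the encounter is short, so you could wrongly decide that the tail is irrelevant. The immunologists can sample another tissue or provoke an exit, but you need to delay one.

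Take the second route, provided that the flux protocol uses bafilomycin A1 in complete medium. Start with 75–100 nM for one to two hours, and keep it present with about 50 ng/ml IL-10. The drug does block V-ATPase-driven LC3 lipidation, which needs the WD40 domain, but here it reveals overlap that is higher with that domain than without it. Confirm that intact receptor separates your two ATG16L1 lines, and only then compare the tails by the fraction of receptor vesicles carrying LC3.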